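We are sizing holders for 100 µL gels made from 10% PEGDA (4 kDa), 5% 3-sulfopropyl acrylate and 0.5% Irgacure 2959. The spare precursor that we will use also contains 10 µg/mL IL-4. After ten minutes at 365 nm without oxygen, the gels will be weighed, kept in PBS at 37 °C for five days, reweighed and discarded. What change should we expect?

You have a trace protein going through a radical cure, and a modest amount of chemical harm can account for all of a trace. IL-4 treated this way may become almost undetectable in the release medium, probably because it is damaged or bound to the network. For a delivery experiment, that would be a reason to load afterwards.

Your only readout, though, is weight. Each gel contains 1 µg of cytokine against 15 mg of polymer, far too little to affect swelling noticeably, whatever state it is in.

Use the spare precursor as planned, and expect the gels to become about 60% heavier.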